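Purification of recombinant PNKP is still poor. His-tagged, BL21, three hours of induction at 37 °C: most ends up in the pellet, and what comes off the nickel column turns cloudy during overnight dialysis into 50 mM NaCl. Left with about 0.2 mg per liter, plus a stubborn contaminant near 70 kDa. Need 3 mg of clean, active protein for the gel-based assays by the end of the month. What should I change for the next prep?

Induce colder and keep the salt up, since PNKP is probably misfolding at 37 °C and precipitating at 50 mM NaCl. Grow 4 liters to an OD600 of 0.6, cool, and induce with 0.2 mM IPTG overnight at 16 to 18 °C.

Lyse in 50 mM Tris pH 8, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP. The contaminant is probably DnaK, so wash the column with 5 mM ATP and 10 mM MgCl2 in that buffer.

Replace dialysis with same-day gel filtration in buffer containing 200 to 300 mM NaCl, glycerol and reductant, adding a heparin step if the band persists. Check activity and flash-freeze aliquots.

Test solubility in 50 mL first. If it's still poor, try Rosetta cells, then a SUMO or MBP fusion.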